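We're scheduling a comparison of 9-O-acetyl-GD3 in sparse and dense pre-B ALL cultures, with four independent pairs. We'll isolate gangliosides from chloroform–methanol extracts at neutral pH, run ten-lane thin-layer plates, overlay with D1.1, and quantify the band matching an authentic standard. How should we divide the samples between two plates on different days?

Losing the acetyl group to alkali is the obvious fear, but your preparation stays neutral. Whenever a processed sample is probed, though, ask what else might have come through, since signals can outlast treatments expected to remove them. Short DNA, for unknown reasons, stays with lightly fixed p53 protein even in cold detergent gels. Likewise, protein-bound O-acetyl sialic acid survives blotting, and D1.1 detects many pre-B ALL proteins, including a 100 kDa band attributed to nucleolin, which makes whole-cell staining ambiguous.

Those proteins would have to reach your measured band to matter. Extraction and chromatography separate them from it, so you can read it as ganglioside.

Run two complete pairs per plate, loading equal cell equivalents beside a standard dilution series, and analyse the four within-pair ratios.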